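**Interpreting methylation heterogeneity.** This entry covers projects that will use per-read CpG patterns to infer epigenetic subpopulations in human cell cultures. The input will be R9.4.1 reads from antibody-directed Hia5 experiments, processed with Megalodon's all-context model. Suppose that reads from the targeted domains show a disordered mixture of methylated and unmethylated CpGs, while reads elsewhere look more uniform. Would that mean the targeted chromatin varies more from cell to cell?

It could instead reflect calling errors. With amplified DNA labelled in vitro, Hia5's 6mA makes this model's single-read CpG calls scarcely better than random, and your targeted domains are where the label is concentrated.

1. Do not accept agreement with bulk bisulfite data as proof. Megalodon's averages agree well genome-wide on labelled human cell DNA, yet averaging can hide the errors that would inflate a heterogeneity score.
2. Call the same reads again with nanopolish or nanoHiMe, because both lose little accuracy under Hia5 labelling.
3. Keep log-likelihood ratios ≥ 1.5 as methylated and ≤ −1.5 as unmethylated. Leave the others missing, so that weak evidence does not count as variation.
4. Run Megalodon and nanopolish on an IgG or unlabelled control at the same CpGs. Extra disorder seen only with Megalodon on labelled reads points to interference from the label. A similar gap in the control points to a general caller difference.
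5. Recompute heterogeneity from the new calls, since the subpopulations depend on them, and report only the patterns that remain.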